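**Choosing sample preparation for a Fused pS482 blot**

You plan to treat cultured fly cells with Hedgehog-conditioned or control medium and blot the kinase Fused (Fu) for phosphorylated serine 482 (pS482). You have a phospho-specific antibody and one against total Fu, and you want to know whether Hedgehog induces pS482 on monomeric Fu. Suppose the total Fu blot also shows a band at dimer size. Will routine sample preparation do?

Your question concerns only the monomer, where pS482 is accessible after ordinary preparation. Trouble arises when you ask about the SDS-resistant Fu dimer, which hides pS482 and SUMO from antibodies even on a denaturing blot. To assess that species, you would isolate it, keep it in 2× SDS loading buffer at −18°C for 4 to 8 days, and probe the released monomers. Your measurement needs none of this. Prepare the samples as usual and compare pS482 relative to total Fu in the monomer band, with and without Hedgehog.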